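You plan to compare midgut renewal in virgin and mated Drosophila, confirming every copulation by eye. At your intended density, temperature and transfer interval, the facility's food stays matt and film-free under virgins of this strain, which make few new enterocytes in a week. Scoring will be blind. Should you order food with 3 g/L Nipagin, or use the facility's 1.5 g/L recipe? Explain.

Model answer: Failed mating is the usual concern, but every copulation is observed.

A subtler issue is that treatment changes the habitat, which can leave controls stressed and obscure a difference. Virgin vials can grow slime, probably because no larvae disturb them, and the resulting rise in renewal can mask the effect of mating. That would justify doubling Nipagin.

For this to happen, however, microbial growth must actually elevate the baseline. Under these very conditions, surfaces stay clean and virgin renewal is low, so extra preservative has nothing to correct and could itself alter the microbiota. Use the 1.5 g/L recipe for both groups, keep the intended schedule, and compare them with vials as replicates.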